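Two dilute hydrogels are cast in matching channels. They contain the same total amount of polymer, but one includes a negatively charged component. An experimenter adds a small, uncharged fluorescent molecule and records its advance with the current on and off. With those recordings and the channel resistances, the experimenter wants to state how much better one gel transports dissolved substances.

Fluorescence reveals where the tracer goes, and the tracer need not keep pace with the liquid. Write its apparent mobility as μ = h × m, where m is the fluid's mobility and h depends on both gel and tracer size. Sieving could lower h, while exclusion from slow, narrow pores could raise it.

Dividing one gel's mobility by another's cancels h only if the gels share it, which equal polymer content cannot guarantee. Within one gel, however, m cancels, leaving S = μ_large/μ_small. It follows that ratio_large = ratio_small × S_charged/S_plain. If larger tracers lose half their mobility in plain gel and gain half in charged gel, a fourfold advantage becomes twelvefold.

Therefore, measure several sizes, including one near your solute's, in the working medium and at least three channels per gel. Compute μ = (v_on − v_off)/(IR/L) from front speeds over equal on and off periods, current, resistance and length. Report each size separately unless the S values match within error. Labs disagree about these trends, so establish each slope yourself.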